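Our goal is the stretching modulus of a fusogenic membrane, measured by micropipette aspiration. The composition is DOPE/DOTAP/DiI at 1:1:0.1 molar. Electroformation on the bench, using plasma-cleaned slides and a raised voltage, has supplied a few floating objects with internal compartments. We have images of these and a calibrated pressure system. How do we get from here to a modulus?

The usual approach is to aspirate whatever forms and fit tension against area strain, but that assumes a single bilayer. Multivesicular objects share the load among membranes or supply hidden area, making the slope misleading.

Work backward from the requirement. The apparent modulus, K = Δτ/Δα, is the tension change divided by the fractional area change at high tension. It requires unilamellar vesicles, which require separable layers during swelling. Roughly 5 mol% DiI promotes connections between DOPE/DOTAP bilayers at bench temperature, and extra voltage does not rescue growth. The labeled mixture is lamellar when cold, so remake the sample at **3 ± 1 °C**.

Electroform a fresh film on plasma-cleaned ITO in 150 mM sucrose for three hours at that temperature, tuning the amplitude upward from your DOPC value. Settle the harvest in osmotically matched glucose over avidin-coated glass for 30 minutes at 20 °C. Aspirate only sedimented, single-walled vesicles at room temperature.

Cooling is empirical, and its structural explanation is inferred. Keep thermal history identical and check that K agrees between preparations.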